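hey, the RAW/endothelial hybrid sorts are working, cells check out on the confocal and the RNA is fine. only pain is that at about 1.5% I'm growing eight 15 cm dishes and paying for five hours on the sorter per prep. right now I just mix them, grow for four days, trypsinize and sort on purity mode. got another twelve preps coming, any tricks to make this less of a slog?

If those four days are in growth medium, the biggest saving is probably to drop the serum once the cells attach. That can raise RAW fusion with rodent lymphatic endothelium roughly tenfold, though other endothelial cells may differ. I'd try these in order.

1. In a six-well plate, let the cells attach overnight in 5% FBS, wash three times with DPBS and switch to low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA. Compare live hybrids per well with your usual medium on days four and five. Recheck on the confocal, since RAW cells that engulf starved cells also turn double-positive.
2. Sort twice. Run a fast first pass in yield or enrich mode at two to three times your usual event rate, then re-sort that small fraction on purity. This also rescues hybrids that purity mode currently aborts, so you may need fewer dishes.
3. Check the sample concentration. If the sorter is running below its comfortable event rate, go to 10 to 20 million cells per mL. Treat with DNase, then filter into cold PBS with 1% BSA and 2 mM EDTA, and load small aliquots.
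4. Remove surplus RAW cells with beads. In serum they usually dominate by day four, so selecting for an endothelial marker such as CD31 could cut the load severalfold. First stain one prep to confirm that your hybrids keep the marker, and use Accutase, since trypsin can clip it.
5. Seed fewer RAW cells. If your old sort files show them swamping the culture, try one RAW to three, five and ten endothelial cells in a six-well plate, and read on an analyzer on days two to four. Choose on hybrids per dish as well as percentage.
6. Collect only what you need. Low-input RNA-seq or a modest qPCR panel works with 5,000 to 10,000 cells, sorted straight into lysis buffer such as TRIzol LS. If you're collecting far more, this alone could halve the dishes and the time.

I'd run the medium test now and split the next prep between your current method and the two-pass sort, compare time, recovery, purity and RNA quality, then fix the method for the rest. If the twelve must be compared with earlier preps, stick to the sorting changes, because starvation alters gene expression, and ratio, timing and bead selection can change which hybrids you get. Skip PEG for the same reason, as forced hybrids may differ from spontaneous ones.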